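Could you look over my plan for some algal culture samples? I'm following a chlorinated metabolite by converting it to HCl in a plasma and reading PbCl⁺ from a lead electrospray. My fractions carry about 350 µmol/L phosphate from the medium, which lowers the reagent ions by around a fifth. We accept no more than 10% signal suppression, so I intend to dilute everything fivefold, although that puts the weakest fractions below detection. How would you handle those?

Hold off on diluting, because you may already meet your limit. Expect chlorine suppression of only about a third of the reagent ion loss. Lead is chloride-selective, as aqueous formation constants would suggest, and the PbH₂PO₄⁺ formed from your phosphate probably goes on converting HCl to PbCl⁺.

Add equal chlorine spikes to an undiluted fraction and to clean solvent, then compare the signal increases in replicate. If their ratio is at least 0.90, run the fractions undiluted. Do make this check, because the tolerance is known only from simple model solutions.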